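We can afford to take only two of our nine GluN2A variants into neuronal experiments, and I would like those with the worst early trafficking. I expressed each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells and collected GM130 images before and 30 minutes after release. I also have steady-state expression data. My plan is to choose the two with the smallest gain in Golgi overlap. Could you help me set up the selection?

Hold off on choosing from those images. In HEK293 cells, even wild-type GluN1/GluN2A can reach the surface within an hour with no detectable gain in GM130 overlap. Your bottom two could therefore be picked by noise. Golgi enrichment works for GluN1/GluN3A, but your shortlist should rest on surface delivery.

1. Check this in your cells, since the evidence is limited and differs among labs. Stain wild type for surface receptor at 0, 30, 60 and 120 minutes. Also calculate mean green intensity inside the GM130 mask over that outside, including GluN3A at 0 and 30 minutes. If GluN3A rises while GluN2A stays level but surfaces, set the overlap ranking aside.
2. Cotransfect tagged GluN1-1a and each untagged GluN2A at 1:2. Leave the module on GluN1, because tagged GluN2A can escape without ligand.
3. About 24 hours later, add 1 µM ligand for 60 minutes. Include untreated cells for every variant and ligand-treated GluN1-1a alone. Both should have essentially no surface label.
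4. Fix in 4% paraformaldehyde for seven minutes. Apply anti-mNeonGreen and a spectrally separate secondary without permeabilizing, then fix again.
5. Outline at least 50 whole cells per condition across independent transfections. Divide background-subtracted antibody signal by native mNeonGreen and scale to released wild type.
6. Model the log values with variant and ligand as factors. As a rough guide, losing a third of the signal is moderate, and losing nine tenths is severe.
7. Compare candidates with their steady-state surface expression, where matching deficits support an early defect. Run an antibody-uptake assay if faster internalization is plausible.

Take forward the two with the lowest reproducible delivery. Once you are in neurons, try both readouts again, because the HEK293 pattern may not transfer.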